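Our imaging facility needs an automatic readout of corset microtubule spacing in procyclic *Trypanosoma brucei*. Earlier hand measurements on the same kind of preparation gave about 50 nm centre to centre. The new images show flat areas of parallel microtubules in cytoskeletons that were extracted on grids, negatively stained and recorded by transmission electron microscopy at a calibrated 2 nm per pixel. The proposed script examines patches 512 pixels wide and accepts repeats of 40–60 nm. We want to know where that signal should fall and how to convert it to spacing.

Begin with how the stripes reach the image. An array with spacing d, physically enlarged by a local factor E and sampled at pixel size p, repeats every dE/p pixels. In a patch N pixels wide, the number of repeats, and hence the Fourier peak's distance from the origin, is

k = Np/(dE).

Predicting k therefore requires knowing E. In expansion microscopy, E can differ between structures in one cell. This corset reaches a period of about 300 nm, an apparent sixfold expansion, when gel, cell length and round axonemes indicate about 4.7-fold. Such specimens need a broad search, over about 0.8–2 times the predicted period, before a narrow window is set.

These cytoskeletons, however, were stained directly on grids and never swollen in a gel. Thus E = 1, and the reference comes from the same kind of preparation. The proposed window is appropriate, and the ordinary calculation applies.

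1. Find the physical patch width, which is Np = 512 × 2 = 1,024 nm.
2. Substitute d = 50 nm. The peak should lie about 1,024/50 = 20.5 frequency bins from the origin.
3. Convert the window's limits in the same way. Periods of 60 and 40 nm correspond to about 17 and 26 bins.
4. Choose patches showing a single set of parallel microtubules, subtract the mean intensity and compute the two-dimensional Fourier transform.
5. Locate the strongest peak between those radii. It lies perpendicular to the microtubules, because that is the direction in which intensity repeats.
6. Convert its position back using d = 1,024/k nm. A peak at 20 bins, for example, would mean 51.2 nm.
7. Average the patches within each cell, and report the mean and spread across cells.

The result is the centre-to-centre spacing in negatively stained cytoskeletons, directly comparable with the earlier hand measurements. No local expansion factor is needed, and the script can run as proposed.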